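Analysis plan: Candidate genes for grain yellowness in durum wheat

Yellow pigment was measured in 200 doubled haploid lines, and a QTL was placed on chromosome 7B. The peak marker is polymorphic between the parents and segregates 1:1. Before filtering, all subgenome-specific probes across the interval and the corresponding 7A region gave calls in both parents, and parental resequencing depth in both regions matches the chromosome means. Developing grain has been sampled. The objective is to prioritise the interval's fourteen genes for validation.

We will compare the parental 7B alleles directly. Additional tests of copy presence are warranted in an allopolyploid when a segment might have been replaced by its homoeologue, because a marker within it can continue to segregate normally. Such an event produces a run of failed probes and a collapse in depth over the missing copy. The complete calls and ordinary depth on 7A and 7B exclude it here.

Variants will be called from confidently mapped parental reads across all fourteen genes and their promoters, then classified by predicted effect. Those most likely to alter function will be verified with 7B-specific amplicons and converted into genotyping assays. We will score these in the population and use recombinant lines to eliminate genes that separate from the pigment effect.

Transcript abundance will be compared in replicated, stage-matched grain samples with assays specific to the B copy. Genes will receive highest priority if they remain within the interval and show either a damaging variant or a consistent expression difference. Causal claims will await mutant or complementation analysis.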